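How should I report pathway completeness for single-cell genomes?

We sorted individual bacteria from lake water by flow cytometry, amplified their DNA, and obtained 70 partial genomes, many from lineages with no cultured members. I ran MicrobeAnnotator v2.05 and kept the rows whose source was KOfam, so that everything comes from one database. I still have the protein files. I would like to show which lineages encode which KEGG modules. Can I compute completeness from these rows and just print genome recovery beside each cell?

Accepted answer:

Do show genome recovery, but those rows need filtering first. Some KOfam profiles were built from so few sequences that they have no bit score threshold. Your version of MicrobeAnnotator takes any hit to them, even at an e-value above 1, and still labels it KOfam. A partial genome can therefore appear to hold modules that the cell never had.

1. Open `ko_list` from the release you searched and find every KO whose threshold is not a number. **Drop these KOs from all 70 genomes.** This is the essential correction.

2. To bring one back, run its profile against the sequences used to build it and take the lowest bit score as your cutoff. Expect very few hits to survive. An e-value cutoff is no substitute, because superfamily members with different jobs can pass it. If you cannot rescore, show the modules that rely on that KO as unassessed.

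3. For all remaining profiles, accept hits at or above the supplied threshold.

4. Go to the unfiltered search output, repeating the search if it was not saved. For each protein still lacking a KO, collect hits with an e-value ≤ 1e-5 and a bit score ≥ 0.5 × threshold. If they all name one KO, assign it. If they name two or more, leave the protein blank. Uncultured lineages like yours tend to lose the most under strict thresholds. Anvi'o implements this rule, but set the fraction to 0.5 yourself.

5. Give each protein its accepted hit with the lowest e-value and recompute the modules.

6. Compare the tables before removal, after removal, and after recovery. If a short module is unexpectedly complete across unrelated lineages, find the hits behind it. Inspect reference alignments, conserved domains, and adjacent genes for any call your argument rests on.

The relaxed cutoffs have been checked only computationally, in bacteria, and may not be optimal. A recovered protein could act on a related substrate.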